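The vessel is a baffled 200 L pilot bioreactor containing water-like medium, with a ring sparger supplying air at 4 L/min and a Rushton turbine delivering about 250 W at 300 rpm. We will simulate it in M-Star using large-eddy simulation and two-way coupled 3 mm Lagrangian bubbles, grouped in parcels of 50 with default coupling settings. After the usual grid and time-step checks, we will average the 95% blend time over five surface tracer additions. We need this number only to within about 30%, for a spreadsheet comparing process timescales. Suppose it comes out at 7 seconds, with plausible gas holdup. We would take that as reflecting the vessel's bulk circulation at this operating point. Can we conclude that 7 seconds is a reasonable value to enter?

I'll start with what the hardware implies. With liquid height about equal to diameter, 200 L gives a tank roughly 0.63 m across. A Rushton power number near 5, with 250 W at five revolutions per second, implies an impeller of about 0.21 m, a conventional third of the tank diameter. The Reynolds number is then around 200,000, so the flow is fully turbulent. A baffled tank of those proportions needs about 30 revolutions to reach 95% uniformity, which gives me roughly 6 seconds independently of the simulation.

The parcels are my first real doubt. Fifty 3 mm bubbles hold about 0.7 mL of gas, equivalent to one 11 mm bubble. Depending on how the default coupling distributes their force, it could be too concentrated or wrongly weighted, distorting the plume. Grid checks and plausible holdup wouldn't necessarily reveal that, so I need to know how much the gas can influence circulation here.

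The buoyancy power is the gas flow times the hydrostatic pressure at the sparger. At 4 L/min under about 6 kPa, that is 0.4 W, less than 0.2% of the shaft power. Omitting it entirely or exaggerating it tenfold would leave the impeller firmly in control. A distortion large enough to dominate mixing should also pull the result away from my independent estimate, and 7 seconds is close to it.

Could the real gas affect the impeller through cavities that Lagrangian bubbles miss? The gas flow number is about 0.0015, more than ten times below the range where large cavities cut the power substantially, and with a Froude number near 0.5, flooding is remote. Blend time varies roughly as the inverse cube root of power, so even a 10% loss would shift it by only about 4%.

That leaves tracer variability. If individual additions scatter by 15 to 20%, averaging five brings the standard error below 10%. Surface addition may be slightly slower than addition near the impeller, which fits 7 seconds against my 6. None of these effects threatens a 30% tolerance.

I would go ahead as planned and enter 7 seconds as the bulk blend time at this operating point.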